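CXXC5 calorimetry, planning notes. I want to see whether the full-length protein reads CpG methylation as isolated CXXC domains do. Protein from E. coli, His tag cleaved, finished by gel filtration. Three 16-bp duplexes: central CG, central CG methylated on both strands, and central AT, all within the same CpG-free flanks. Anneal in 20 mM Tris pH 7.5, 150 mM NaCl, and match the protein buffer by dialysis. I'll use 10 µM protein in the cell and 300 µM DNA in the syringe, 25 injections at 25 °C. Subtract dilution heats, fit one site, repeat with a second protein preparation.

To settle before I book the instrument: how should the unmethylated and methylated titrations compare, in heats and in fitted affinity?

The calorimeter responds to all heat released or absorbed on injection, including dilution, buffer protonation and nonspecific DNA binding. Dialysis and dilution subtraction deal with mixing heats, while any Tris protonation linked to binding changes the apparent enthalpy without invalidating the affinity.

Nonspecific binding deserves consideration because CXXC5 is basic and all three duplexes have the same backbone. At 150 mM NaCl, it may produce small heats, but it would have to approach the strength of CpG recognition to hide the difference. The AT duplex measures this background directly. If the full-length protein ignored methylation, both CG duplexes would give similar curves, and if it were inactive, neither would show specific binding.

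A flat trace can also mean binding with almost no enthalpy change. That is an unlikely explanation for a flat methylated trace here, because the CXXC domain contacts the cytosines closely in the major groove, where methyl groups obstruct it. The rest of the protein has no evident means of removing that clash.

The unmethylated duplex should therefore give clear, saturating heats, with roughly one-to-one stoichiometry and a dissociation constant roughly in the submicromolar to low micromolar range. The concentrations suit this, although a typical cell will reach equivalence within the first four or five injections, so smaller early injections would help. The methylated duplex should give much smaller heats with little saturation, resembling the AT control. Its affinity should be substantially weaker and may not be fittable, in which case it should be reported as weak or undetectable binding under these conditions.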